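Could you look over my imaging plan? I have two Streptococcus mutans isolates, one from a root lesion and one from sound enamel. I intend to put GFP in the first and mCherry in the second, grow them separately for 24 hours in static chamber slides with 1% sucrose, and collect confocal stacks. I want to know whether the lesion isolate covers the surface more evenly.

Add both unlabeled parents before you compare the isolates. Under these conditions, a clinical isolate can form a lawn with a GFP construct yet aggregate with an mCherry construct, so your color assignment could create the difference you are looking for.

Grow each labeled strain beside its parent in antibiotic-free biofilm medium, using three independent cultures. Include the labeled strain under selection too, if you plan to use it. Confirm fluorescence, since plasmid loss could conceal an effect, and image at least five sites per sample by brightfield. A strain passes if it matches its parent within replicate variation. If it consistently differs, try the other reporter and repeat the check.

Is switching certain to fix it? No, it is just the first thing to try. The cause is unsettled and could lie in the mCherry protein, the plasmid, the marker, selection or a mutation. GFP has to pass the same test. If both colors fail, check a fresh transformant or another vector or marker. Measure coverage only with strains that match their parents.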